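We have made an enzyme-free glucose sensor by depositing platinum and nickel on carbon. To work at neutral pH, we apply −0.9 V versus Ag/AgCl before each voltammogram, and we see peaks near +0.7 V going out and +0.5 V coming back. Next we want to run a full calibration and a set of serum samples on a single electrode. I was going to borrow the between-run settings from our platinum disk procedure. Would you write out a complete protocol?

Those two peaks belong to nickel, which tells you what needs cleaning. NiOOH oxidizes your glucose, while platinum mostly provides hydroxide. The product, gluconolactone, hydrolyzes to gluconate, an anion thought to bind oxidized nickel. Platinum's oxidative cleaning is therefore a poor model, and even holds at 0 to +0.2 V impair reuse. Use a mildly negative hold before the next strong pulse. Relying on −0.9 V alone lets later readings slide low.

1. In unstirred solution, apply −0.9 V for 20 s.
2. Scan at once from 0 to +0.8 V and back, initially at 50 mV/s.
3. Leave the electrode in that solution and hold −0.2 V for 60 s. This is the step that matters most for reuse.
4. Replace the solution. Complete five of these cycles in fresh buffer before any standards, looking for a smaller background and clearer nickel peaks.
5. Test the cleaning by repeating your highest standard on separate electrodes, with no hold and with holds around −0.2 V. Choose the least drift. Inspect raw currents, since a peak ratio can conceal lost sites.
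6. Calibrate using the full cycle and R = |anodic current near +0.7 V / cathodic current near +0.5 V|. Glucose consumes NiOOH, so the return peak keeps shrinking after the forward current saturates. Expect linearity to extend to a few millimolar at the cost of a severalfold higher detection limit, and establish both yourself.
7. Dilute serum fivefold in buffer, measure it with the same cycle, and multiply by five. Undiluted serum can read far too low, and a stronger pretreatment does not rescue it.
8. Confirm that blanks return to baseline and spikes are recovered.

The evidence for this exact hold is narrow. More negative holds, other durations and strongly anodic cleaning remain untested, so let step 5 settle your final setting.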